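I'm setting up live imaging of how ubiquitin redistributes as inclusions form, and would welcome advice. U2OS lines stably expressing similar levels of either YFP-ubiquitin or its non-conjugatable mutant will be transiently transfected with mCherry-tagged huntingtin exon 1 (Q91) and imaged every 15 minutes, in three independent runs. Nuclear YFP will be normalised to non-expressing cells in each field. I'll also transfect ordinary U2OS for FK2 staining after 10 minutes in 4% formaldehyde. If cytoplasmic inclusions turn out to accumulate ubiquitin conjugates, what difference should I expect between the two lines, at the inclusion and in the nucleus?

Expect YFP-ubiquitin to become concentrated at cytoplasmic inclusions while its nuclear signal falls relative to neighbours without huntingtin. The non-conjugatable mutant should stay diffuse, with little or no enrichment at the inclusion and a roughly steady nuclear signal.

The difference comes from how ubiquitin is retained. Free YFP-ubiquitin exchanges between nucleus and cytoplasm, while much of the nuclear pool is attached to proteins, notably histones H2A and H2B. Those attachments turn over continually. As conjugates build up at a cytoplasmic inclusion, they draw on the shared free pool, so less ubiquitin is available to replace what comes off chromatin. The nuclear decline should therefore accompany accumulation at the inclusion, probably over hours, which 15-minute frames will resolve. Its size will depend on how much the inclusion holds and how quickly new ubiquitin is made. The mutant cannot be attached to substrates in either place, so it has no comparable reason to move, and may even be excluded from the dense core.

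Could mCherry, rather than the aggregate, be attracting the ubiquitin? It has lysines that can be modified, but to drive this pattern it would have to be a substantial ubiquitin sink in its own right. mCherry is a stable, largely soluble monomer, whereas Q91 exon 1 aggregates readily without it, and huntingtin inclusions are ubiquitin-positive in diseased tissue with no tag present. The tag may shift the timing of aggregation, but it is unlikely to create the redistribution or change the contrast between your lines.

In the fixed cells, FK2 recognises conjugated rather than free ubiquitin, so expect the endogenous counterpart of the movies: stained inclusions, often brightest at the rim, and weaker nuclear staining in the cells that carry them.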